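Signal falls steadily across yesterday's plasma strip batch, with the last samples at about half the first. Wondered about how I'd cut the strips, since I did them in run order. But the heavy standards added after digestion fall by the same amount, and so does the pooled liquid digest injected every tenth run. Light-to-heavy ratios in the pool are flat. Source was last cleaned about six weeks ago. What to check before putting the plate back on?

The loss is downstream of the strips, since cutting can't affect the heavy standards or the liquid pool. A dirty source is the best bet. Before rerunning, inject a fresh standard and compare it with its usual response, then work through these:

1. If the fresh standard is low too, inspect the spray and emitter, clean the source and inlet, and retest. If infused tuning solution is still weak afterward, check calibration and ask about cleaning the front optics.
2. If infusion is fine but injections are low, look at the LC. Check pressure, peak shape and retention, then look for leaks or needle bubbles. Wash the column and replace the guard or trap, since accumulated lipids can suppress signal.
3. If the fresh standard is normal, reinject an early sample. A low result suggests peptides are adsorbing or degrading in the autosampler, so try low-bind plates and shorter queues.

Put the plate back once three to five pool injections give stable areas near their usual level, keeping it sealed and cold meanwhile. Diverting the early salts and final wash to waste will help the source stay clean.

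Yesterday's ratios are probably usable, given the flat pool ratios. Check the weakest peptides in the late samples, and reinject only those samples that fail your signal or ion ratio limits.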